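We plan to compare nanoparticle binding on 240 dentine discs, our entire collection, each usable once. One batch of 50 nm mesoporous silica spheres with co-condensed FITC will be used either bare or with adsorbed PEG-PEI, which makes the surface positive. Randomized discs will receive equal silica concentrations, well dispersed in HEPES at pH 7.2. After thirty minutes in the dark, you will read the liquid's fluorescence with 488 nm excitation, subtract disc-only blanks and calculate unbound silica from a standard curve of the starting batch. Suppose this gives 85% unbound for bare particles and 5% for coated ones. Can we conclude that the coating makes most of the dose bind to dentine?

Reading 5% unbound as 95% bound assumes that coated particles are as bright as the standards and that they leave the liquid only by attaching to dentine.

Some alternatives are easily dismissed. Darkness limits bleaching, disc-only blanks account for fluorescence released by dentine, and co-condensed dye is covalently attached. Any dye freed by silica dissolution would tend to make binding look weaker. Well-dispersed 50 nm spheres also settle negligibly in thirty minutes.

Equal brightness is less secure. The standard curve comes from the starting batch, which is bare, whereas the coated particles carry a dense polyamine that can enter the pores and contact the dye. Fluorescein responds strongly to its local environment, and HEPES fixes only the bulk pH. PEI could brighten it by favoring the dianion, but amines can also quench it by electron transfer. The net effect cannot be predicted from these details. If coating reduced brightness seventeenfold, a sample that was really 85% unbound would read as 5%, reproducing the entire result with no change in binding. That would be severe quenching, and a twofold loss would still mean only 10% remained in the liquid.

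However, particles missing from the liquid need not be on the disc. Positive particles readily adsorb to glass and many plastics, which repel or only weakly retain bare silica. At a low dose, the walls could take much of the sample. Dimming and wall loss would compound, both would be specific to the coated arm, and disc-only blanks reveal neither. All 240 discs could thus be spent measuring the same bias precisely.

As planned, the result would not establish that most of the dose binds dentine, and the risk is worth removing before any irreplaceable disc is used. Each formulation needs its own standard curve, and each should be run through the same vessels and incubation without a disc. If the coated signal remains well measurable, the study can proceed, counting only depletion beyond that control as binding.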